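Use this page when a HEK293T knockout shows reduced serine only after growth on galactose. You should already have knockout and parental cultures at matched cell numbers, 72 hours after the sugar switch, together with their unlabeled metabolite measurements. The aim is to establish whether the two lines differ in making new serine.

Glucose labels 3-phosphoglycerate within minutes, while a defect acquired on galactose can take longer to lift. Glutamine gives little precursor label even after days.

1. Deliver concentrated [U-¹³C₆]glucose straight into each well without washing, so the culture stays undisturbed.
2. Harvest separate wells 10 and 30 minutes later, because prolonged glucose could erase the phenotype.
3. Confirm strong, comparable M+3 enrichment of 3-phosphoglycerate. Reduced enrichment of phosphoserine and serine then locates the block downstream.
4. Look for accumulated precursor and depleted products in unpulsed wells, since supporting evidence for this assay is limited.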